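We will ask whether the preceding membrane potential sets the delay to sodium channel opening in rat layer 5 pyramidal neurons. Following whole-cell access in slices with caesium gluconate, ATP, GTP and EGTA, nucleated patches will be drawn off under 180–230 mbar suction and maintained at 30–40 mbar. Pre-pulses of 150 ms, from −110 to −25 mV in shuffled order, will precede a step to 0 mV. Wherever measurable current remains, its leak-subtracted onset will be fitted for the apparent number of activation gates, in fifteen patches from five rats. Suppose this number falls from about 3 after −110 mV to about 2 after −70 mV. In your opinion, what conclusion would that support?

Your analysis comes from work on squid axons, where it relied on a fast clamp and a reasonably uniform channel population in an undisturbed membrane. It is worth asking how well a nucleated patch meets those conditions.

The clamp should be good, although the larger step from −110 mV takes slightly longer to reach the activation range. With roughly 2 pF and 10 MΩ, the charging time constant would be 20 μs, and the two steps would cross −40 mV about 10 μs apart. Going from two gates to three adds a delay of about 0.4 activation time constants, roughly 20–40 μs at 0 mV. Charging could therefore contribute, but with good access it is unlikely to explain the whole change.

Uniformity matters because −70 mV will inactivate some channels, so you could be selecting survivors with different kinetics. Inactivation alone merely scales the current, however. To lose a whole apparent gate, you would need substantial populations differing sharply in both availability and onset, and the closely related somatic isoforms make that the less likely explanation.

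Your membrane is also excised, dialysed and under suction, which can shift sodium channel gating negative by several millivolts or more. That could change the voltage at which the delay shortens, but shuffled pre-pulses within each patch prevent gradual drift from creating the dependence.

I would conclude that the preceding potential does influence the opening delay, as in the Cole–Moore effect. At −110 mV, channels occupy deeper closed states, while at −70 mV the available ones have already moved partway towards opening. The fitted number reflects that starting distribution, so it does not mean that a physical gate has disappeared or that there are exactly three closed states. I would report the voltage range as applying to patches, and use a test step near −30 mV, where gating is slower, to size the charging contribution.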